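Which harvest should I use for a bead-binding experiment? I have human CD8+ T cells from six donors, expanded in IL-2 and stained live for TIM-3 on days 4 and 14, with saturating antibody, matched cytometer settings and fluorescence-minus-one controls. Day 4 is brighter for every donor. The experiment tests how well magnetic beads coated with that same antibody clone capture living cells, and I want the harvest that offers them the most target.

Use day 4, on the strength of the staining you already have.

Live-cell staining can mislead when the question is how much TIM-3 the cells contain. Late IL-2 effectors may keep a large share inside, so their total can increase even as their surface signal drops. Your beads, however, contact only the outside of living cells, using the very clone you stained with. Your measurement therefore matches the target available to them, and permeabilized staining or an immunoblot would not change the choice.

Gate on viable CD8+ singlets and subtract the matched control median from each TIM-3 median. Compare the days within each donor, and record the percentage of positive cells as well, since that limits the specific yield you can expect. Run the capture on day 4 cells with a fixed bead-to-cell ratio, including beads coated with an isotype control to assess nonspecific sticking. Count the cells in the bound and unbound fractions. In your report, label the flow measurement as surface TIM-3.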